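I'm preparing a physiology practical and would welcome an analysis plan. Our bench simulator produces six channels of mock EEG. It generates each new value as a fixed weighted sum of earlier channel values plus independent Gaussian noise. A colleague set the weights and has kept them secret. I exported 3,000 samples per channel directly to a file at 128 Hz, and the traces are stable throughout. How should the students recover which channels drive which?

Fit a single multivariate autoregressive model to all six channels, choosing the number of lags by the Bayesian information criterion. Everything else depends on this fit, so search far enough to include the longest delay the simulator allows.

With biological recordings, a few nonlinear couplings can lead such a model to report widespread false links that survive phase shuffling. You would then compare it with a nonlinear measure, such as partial mutual information on mixed embedding. Your simulator uses only fixed weighted sums and noise, which is exactly what the model assumes. Standard partial directed coherence (PDC) is therefore appropriate, and that comparison is unnecessary.

After fitting, have the students inspect the residuals. These should resemble white noise. Remaining temporal structure would suggest too few lags or a mistake in importing the file.

Next, they should convert the fitted lag matrices A_m to the frequency domain using A(f) = I − Σ_m A_m exp(−2πifm/128), where I is the identity matrix. The influence of channel j on channel i is |A_ij(f)|²/Σ_k|A_kj(f)|², evaluated up to 64 Hz. Averaging across frequency gives one number for each ordered pair.

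To set thresholds, they should create at least 100 copies of the data with each channel's phases independently randomised, then repeat the calculation on every copy. They can draw an arrow wherever the original value beats 95% of the copies. With thirty possible arrows, one or two chance detections would be unsurprising.

Accounts of these measures' accuracy are not uniform, so finish with a calibration. Ask the class to choose their own weights, giving similar spectra, and generate about 100 records of 3,000 samples. They should count how often each arrow is recovered and confirm that unconnected pairs are flagged about 5% of the time or less. They can then submit their PDC diagram and compare it with your colleague's settings.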